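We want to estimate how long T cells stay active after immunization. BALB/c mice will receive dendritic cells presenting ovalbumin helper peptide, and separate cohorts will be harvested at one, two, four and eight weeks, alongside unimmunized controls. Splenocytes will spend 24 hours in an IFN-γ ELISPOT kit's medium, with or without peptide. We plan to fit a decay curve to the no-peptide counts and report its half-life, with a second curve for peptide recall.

Start with what a well measures. Let B(t, m) be the no-peptide count for cells harvested at time t and cultured in medium m. The proposed fit is B = B₀ exp(−kt), with half-life ln(2)/k. This describes activity in the mouse only if B tracks the cells' state at harvest.

Yet cells from some mice immunized this way give high B in a kit medium and very low B in serum-free RPMI. One spleen can thus supply two very different values. Unimmunized controls cannot correct for this, since the effect can be confined to one group.

Recall is also at stake. Let R cells respond to peptide, of which S also make spots without it. The peptide count is P = R + B − S, so P − B = R − S. Subtraction understates recall by any overlap. Since S cannot exceed B, low background keeps this error small.

Both curves therefore require knowing what happens when m changes and the cells stay the same.

1. At every harvest, plate 400,000 cells per well for 24 hours with 20 µg/mL matching peptide, alongside irrelevant-peptide, no-peptide and positive controls. Freeze the surplus and report B for each animal. If B is always low, retain the kit medium.
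2. Otherwise, measure B and P for affected and clean animals in both kit medium and serum-free RPMI containing 2 mM glutamine, 0.1 mM nonessential amino acids, and standard sodium pyruvate and penicillin-streptomycin.
3. High B in both requires investigating handling and in vivo activation. Low B in both casts suspicion on freezing or the initial assay. Loss of recall requires checking viability and positive controls.
4. If B falls only in RPMI and recall survives, use RPMI for every cohort.

In that last case, RPMI might be hiding real activity, so neither medium's B dates the end of activation. Omit the activation half-life, report the background as medium-dependent, and plot P − B in RPMI as the persistence of peptide recall.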